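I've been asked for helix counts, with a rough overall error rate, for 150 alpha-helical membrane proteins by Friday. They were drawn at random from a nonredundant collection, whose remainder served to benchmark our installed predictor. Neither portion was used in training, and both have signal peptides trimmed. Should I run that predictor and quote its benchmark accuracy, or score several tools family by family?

I would be applying a performance figure to proteins other than those that produced it. That goes wrong when the groups differ in kind, as when brightness norms for one calcium indicator make healthy neurons carrying another look feeble.

Helix predictors can suffer this within a single family, probably because similar sequences repeat one weakness. A tool scoring 80% generally may give the expected count for only half of a set of G protein-coupled receptors. Reports conflict, so anyone doing that job should check several tools locally.

But where is my second class of proteins? Mine are a random draw from the benchmark's own population, processed identically, with redundancy removed. The estimate applies, within sampling error. I'll run the installed predictor and quote its benchmark accuracy for the set as a whole.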